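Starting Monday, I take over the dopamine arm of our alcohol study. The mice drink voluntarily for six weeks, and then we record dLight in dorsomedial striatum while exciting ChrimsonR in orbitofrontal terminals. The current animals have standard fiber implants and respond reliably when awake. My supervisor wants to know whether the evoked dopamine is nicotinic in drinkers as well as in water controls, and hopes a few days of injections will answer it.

What would I say if injected mecamylamine did nothing? I might credit alcohol with bypassing the receptors, and I could easily be wrong. Terminal-evoked dopamine can survive 10 mg/kg systemically in ordinary mice. Showing that a flash response collapses wouldn't help, because sensory dopamine is sensitive to that same dose. Peripheral effects stop me from pushing the dose, and I have no assurance that turning down the light would work.

I need the drug at the fiber tip, which means optofluid cannulas for combined stimulation, recording and infusion. I must tell my supervisor now that we either add infusion access or implant another cohort.

Here is how I'll run a session:

1. I'll make and filter mecamylamine that morning, 2 µg/µL in sterile saline, and put it in a 10 µL gas-tight syringe on the pump.
2. My baseline will last about 7.5 minutes, with trials every half minute. I'll use one, three or ten pulses (10 ms, 625 nm, 5.5 mW), with trains at 20 Hz.
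3. I'll run the pump at 0.06 µL/min until 0.6 µL is in, then replay the trials.
4. Each mouse will get plain saline the same way on another day, with half getting saline first. That tells me what time and volume alone cost.
5. I'll find peaks in the two seconds following stimulation, pooling the before and after recordings for any z-score.
6. I'll compute 100 × post-infusion peak / baseline peak and pair drug with saline by mouse and pulse count.

I'd anticipate controls keeping a little under half their response. The basis for that is slim, and drinkers may differ, so I'll try controls first. I won't label the leftover signal non-nicotinic, since the block may be partial. I also can't take specificity for granted at about 10 mM, where NMDA receptors may be affected. I'll budget for acetylcholine sensor mice to see whether cortex still drives the interneurons after infusion.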